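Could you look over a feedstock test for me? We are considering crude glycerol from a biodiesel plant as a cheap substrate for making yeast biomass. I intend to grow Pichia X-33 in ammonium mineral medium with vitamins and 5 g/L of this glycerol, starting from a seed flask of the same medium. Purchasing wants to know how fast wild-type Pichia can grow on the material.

Put L-histidine in both the seed and test flasks, or you may blame the glycerol for slowness caused by the strain. Despite its wild-type label, X-33 has an impaired His4 (C557G) and grows slowly unsupplemented. Start at 40 mg/L, with replicate controls at zero and 80 mg/L. Read OD hourly, fit the exponential slope of ln(OD) against time, and keep the dose if doubling adds no speed. For purchasing's wild-type figure, use Y-11430 (CBS7435), since X-33 also retains over 70 other mutations from its parent, GS115.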